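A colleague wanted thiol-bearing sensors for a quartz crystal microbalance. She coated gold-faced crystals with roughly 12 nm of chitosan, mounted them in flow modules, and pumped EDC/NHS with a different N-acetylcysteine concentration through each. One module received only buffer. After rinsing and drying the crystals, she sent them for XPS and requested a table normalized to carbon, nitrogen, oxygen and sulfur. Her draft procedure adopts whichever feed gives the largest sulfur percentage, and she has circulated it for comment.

The selection rule needs changing, because it could favor a sensor that has shed its chitosan. A crystal's gold electrode binds thiols just as a gold slide does, and a concentrated feed can apparently dislodge the adsorbed polymer. Her table omits the element that would reveal this.

She should have Au 4f restored to the quantification and measure each dry film by ellipsometry. Frequency shifts in liquid are no substitute, since they also respond to swelling and solution properties. Any crystal with less film than the buffer-treated one fails, especially if its gold signal has grown. An S 2p component at 162 eV also disqualifies it, but this gold thiolate is a late warning, and a thinned film fails without it.

Only then should she calculate total sulfur × the 164 eV share and adopt the weakest feed that reaches the plateau. Because the evidence for displacement is indirect, she should verify that the feeds were near pH 6.5 and locate the damage threshold in her own flow system.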